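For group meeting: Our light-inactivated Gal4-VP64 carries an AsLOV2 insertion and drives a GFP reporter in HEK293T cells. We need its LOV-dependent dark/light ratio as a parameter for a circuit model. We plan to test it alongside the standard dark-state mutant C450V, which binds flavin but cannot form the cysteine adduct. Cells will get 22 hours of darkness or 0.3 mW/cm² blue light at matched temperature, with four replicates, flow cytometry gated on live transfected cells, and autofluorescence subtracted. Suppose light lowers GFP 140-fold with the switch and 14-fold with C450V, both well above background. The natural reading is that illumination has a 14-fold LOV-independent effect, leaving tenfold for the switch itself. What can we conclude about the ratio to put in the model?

Dividing 140 by 14 isolates the switch only if C450V experiences the same nonspecific effects of light while its own LOV domain remains unresponsive. Matched temperature disposes of heating, and signals well above subtracted background rule out a floor artifact. Live-cell gating excludes dead cells, although sublethal stress and GFP bleaching remain possible. The dose is about 24 J/cm², delivered gently, so some general effect is plausible, but 14-fold would be surprisingly large.

The other requirement is that the mutant be blind. C450V serves as a dark-state control because it cannot form the adduct that drives the normal response to brief illumination. However, it still binds flavin and absorbs blue light. Adduct formation signals largely by protonating flavin N5, which rearranges hydrogen bonding to a nearby glutamine and releases the Jα helix. Without the cysteine, excited flavin can instead be photoreduced to the neutral semiquinone, which is also protonated at N5 and can trigger the same change. The cell supplies electron donors.

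An inefficient route could matter over this exposure. At 0.3 mW/cm², the flux is about 7 × 10¹⁴ photons per cm² per second. With an absorption cross-section near 5 × 10⁻¹⁷ cm², each flavin is excited about twice a minute, or thousands of times in 22 hours. Even a low yield could maintain a substantial signaling population if reoxidation is slow, though experimental findings on residual switching in C450V are mixed. Flavin-sensitized damage to the fusion protein could also contribute, and that too would depend on the LOV domain.

The 14-fold response therefore cannot be assigned to LOV-independent effects, and dividing by it may remove real switching. If the mutant's response is entirely nonspecific, the ratio is 10, whereas if it is entirely LOV-mediated, the ratio is 140. A value toward the upper end is expected, but these data cannot establish it.

Tenfold should not be entered as the parameter. Gal4-VP64 without the LOV insertion should be measured under identical conditions, and the model should use 140 divided by that construct's dark/light ratio.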